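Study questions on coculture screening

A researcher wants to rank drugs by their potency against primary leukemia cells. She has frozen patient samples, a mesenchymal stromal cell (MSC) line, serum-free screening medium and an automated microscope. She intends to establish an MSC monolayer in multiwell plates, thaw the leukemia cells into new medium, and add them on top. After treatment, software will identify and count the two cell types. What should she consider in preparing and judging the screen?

A healthy MSC monolayer can detach when primary leukemia cells are added in fresh serum-free medium, and cells caught in the resulting clumps cannot be counted reliably.

**1. Why could her plan fail even after a successful pilot?**

Holes can open within a day and develop into dense mixtures of both cell types. MSC counts drop, leukemia counts scatter, and the drug ranking becomes unreliable. Only some screens are affected, and two aliquots from one patient may behave differently. Myeloid samples may be more prone, but lymphoblastic ones do it too. Stroma-only wells remain intact and give no warning.

**2. How should she prepare the cells instead?**

She should routinely deliver them in MSC-conditioned medium. About six days before thawing, she starts separate MSC dishes in growth medium. Three days before, at roughly 70% confluence, she rinses them with PBS and substitutes screening medium. One day before, she seeds washed MSC into assay plates in fresh screening medium.

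On thawing day, she centrifuges the medium from the dishes and at once suspends the leukemia cells in the undiluted supernatant. If a well holds volume V, she leaves it there and gently adds V/2, making one third of the total conditioned. To deliver N cells, she needs a density of N/(V/2). Cell numbers should be titrated to give an unbroken layer and distinguishable nuclei. Drugs follow in minimal volume after 24 hours, and imaging comes 72 hours after that.

**3. How can she tell whether to trust the results?**

She examines cocultures for holes and clumps before dosing and at readout, and checks vehicle wells for depleted MSC and inconsistent replicates. Strong detachment can still occur and calls for a repeat. Because the benefit rests on limited experience with a single MSC line, she should also test several samples in both media. When both monolayers hold, endpoint viability and half-maximal concentrations should be about as close as independent repeats.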